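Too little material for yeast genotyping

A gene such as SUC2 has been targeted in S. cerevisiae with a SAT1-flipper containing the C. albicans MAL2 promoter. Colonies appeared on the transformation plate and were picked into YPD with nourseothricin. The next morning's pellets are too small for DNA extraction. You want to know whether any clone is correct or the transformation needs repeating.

**Likely cause.** Keep the clones. This cassette does not support efficient growth of S. cerevisiae in liquid containing nourseothricin, even when it is correctly integrated. Leaky FLP expression probably keeps generating sensitive cells, although that has not been tested. The observation comes from W303, and its dependence on dose is unknown.

**Remedy.** Return to the original colonies and do all expansion on agar.

1. Restreak on YPD with 10 or 75 µg/mL nourseothricin. Use a level at which transformants thrive and the untransformed strain fails.
2. Allow two to three days at 28–30 °C.
3. Spread single colonies into squares about 2 cm wide on fresh selective plates, and incubate for another one to two days.
4. Collect cells with a loop for extraction or for freezing in 15% glycerol. Make extra squares if you need more.

**Confirmation.** Amplify both junctions, and use flanking primers to detect the shorter product left by excision. If a liquid step is essential, keep it brief and drug-free, and assume that some cells may have lost the cassette.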